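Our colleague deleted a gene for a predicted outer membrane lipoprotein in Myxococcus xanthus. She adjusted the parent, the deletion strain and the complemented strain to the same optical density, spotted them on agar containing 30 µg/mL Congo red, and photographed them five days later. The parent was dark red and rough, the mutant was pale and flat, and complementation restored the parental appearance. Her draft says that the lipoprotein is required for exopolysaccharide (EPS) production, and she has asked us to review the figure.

The photographs do not yet support that claim. Congo red is toxic, and this ordinary staining concentration can inhibit cells with a weakened envelope. A spot that grows poorly offers less material to stain, even if its cells make normal EPS. Matching the inocula only equalizes the start. Complementation does not settle the question either, because restoring the gene would also restore dye resistance.

She should repeat the spots on matched plates with and without dye, add a known EPS-deficient strain, and score growth separately from color. Two further measurements matter most.

The first is survival, since a dense spot can hide a severalfold loss. She should plate tenfold dilutions in triplicate on 1.5% agar with and without Congo red and count colonies after five days at 33°C. Plating efficiency is colony-forming units per mL with dye divided by those without. The parent's efficiency divided by the mutant's gives fold sensitivity.

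The second is independent staining. All four strains should go on separate 0.5% agar plates containing 50 µg/mL calcofluor white or 20 µg/mL trypan blue. Growth must be comparable, and the negative control must stain poorly. If either dye inhibits growth, she should use less.

Should the mutant prove sensitive, she can compare its susceptibility to vancomycin, rifampin and ampicillin with the parent's. Increased sensitivity to the bulky or hydrophobic drugs, but not to the smaller ampicillin, would support a leaky outer membrane.

Reduced survival with normal alternative stains should be reported as Congo red sensitivity with no detectable EPS defect, bearing in mind that plate stains can miss modest changes. Comparable growth with several weaker stains supports reduced EPS. Both defects may be present. There is little evidence on how often dye sensitivity misleads in this way, so her own plates must decide. Meanwhile, the legend should describe the spots without assigning a cause.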